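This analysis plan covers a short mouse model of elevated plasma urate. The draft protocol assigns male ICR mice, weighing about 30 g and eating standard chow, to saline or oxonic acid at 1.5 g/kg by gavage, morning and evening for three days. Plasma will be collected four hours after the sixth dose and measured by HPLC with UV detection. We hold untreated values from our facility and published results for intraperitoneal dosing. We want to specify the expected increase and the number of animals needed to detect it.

The natural first step would be to scale up the injected response and power the study for a two- or threefold rise. We will not use that assumption. With this strain, diet and oral schedule, four-hour urate can remain near the saline level, and uricase inhibition appears incomplete. Our planning ratio for inhibitor alone is therefore about one. This rests on limited evidence, and findings vary among laboratories, so a local pilot will test it.

1. Outside effect sizes will be accepted only where species, strain, route, dose, duration, purine intake and sampling time match ours.
2. The pilot will include saline, oxonic acid, inosine and both together. Each compound will be given at 1.5 g/kg, or 45 mg per dose for a 30 g mouse. We expect the combination to reach only about 120 µM.
3. Samples at roughly one, two, four and eight hours will separate a transient peak from an absent response.
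4. Plasma will be diluted at once in ice-cold 5% perchloric acid and analyzed within a day. Standards will come from fresh stock at about 0.5 mg/mL, initially spanning from below control values to 300 µM.
5. We will report concentrations and ratios to saline with confidence intervals. The pilot's differences and variability will determine the final sampling time, calibration range and group size.
6. Effects attributed to urate will rest on the combination versus inhibitor contrast, with the inosine arm checking for precursor effects. Claims about an organ will require urate measurements in that organ.

If the exposure is inadequate, we will pilot oral potassium oxonate alone at 250 mg/kg daily for seven days. This can raise serum urate in male Kunming mice fasted before sampling, alongside kidney injury. We would establish the size and timing of the rise ourselves and assess the kidneys. Because several conditions differ between the regimens, we will not credit any difference to strain alone.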